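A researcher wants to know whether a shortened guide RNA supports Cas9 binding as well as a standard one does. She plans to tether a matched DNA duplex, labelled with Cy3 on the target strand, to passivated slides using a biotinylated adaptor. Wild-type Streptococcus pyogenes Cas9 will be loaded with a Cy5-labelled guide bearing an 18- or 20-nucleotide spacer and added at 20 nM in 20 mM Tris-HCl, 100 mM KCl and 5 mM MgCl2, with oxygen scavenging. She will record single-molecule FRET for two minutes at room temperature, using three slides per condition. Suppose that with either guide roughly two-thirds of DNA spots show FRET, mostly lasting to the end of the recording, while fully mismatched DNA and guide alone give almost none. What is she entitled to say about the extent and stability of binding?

She can say that both guides support sequence-specific binding to a similar extent, about two-thirds of DNA molecules at 20 nM, and that most complexes persist through the two-minute recording.

The nearly blank controls exclude appreciable nonspecific binding or guide annealing without Cas9. Active Cas9 with magnesium will probably cut the DNA, but this would distort the measurement only if labelled pieces left during observation. Cas9 holds its cleavage products far longer than two minutes at room temperature, with the target strand still paired to the guide, and the persistent FRET agrees with that.

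Because most events outlast the recording, two minutes is a lower bound on both typical lifetimes, which could still differ over longer periods.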